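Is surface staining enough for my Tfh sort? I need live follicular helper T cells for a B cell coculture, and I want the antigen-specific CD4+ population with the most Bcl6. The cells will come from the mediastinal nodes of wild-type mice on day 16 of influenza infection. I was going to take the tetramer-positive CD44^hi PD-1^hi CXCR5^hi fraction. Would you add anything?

Your panel is enough. That gate can mislead around days 6–7, when it holds cells with intermediate Bcl6 and germinal centers have yet to form. Labs get differing results there, so anyone harvesting that early should compare Bcl6 intensity with the peak response and verify germinal centers before calling the cells GC-Tfh. You are harvesting on day 16, when the response is established and ordinary PD-1/CXCR5 gating picks out the population richest in Bcl6. Sort the fraction you described and set up your coculture.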